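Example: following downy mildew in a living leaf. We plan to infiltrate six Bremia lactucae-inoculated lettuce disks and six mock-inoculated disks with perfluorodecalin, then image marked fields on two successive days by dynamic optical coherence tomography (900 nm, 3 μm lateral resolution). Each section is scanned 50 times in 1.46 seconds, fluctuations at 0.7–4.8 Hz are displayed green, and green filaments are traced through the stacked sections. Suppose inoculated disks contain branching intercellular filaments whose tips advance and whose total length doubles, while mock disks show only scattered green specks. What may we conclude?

Green marks anything whose scattering fluctuates at 0.7–4.8 Hz, so we should ask whether the filaments could be active plant structures or optical artefacts. Moving cytoplasm in lettuce cells can produce such a signal, as can slight vibration at bright interfaces. However, the mock disks have the same cells, veins, cut edges, perfluorodecalin and scanning, and they show only specks.

An impostor would therefore have to be peculiar to infection. Host cells responding to the pathogen might become more active, but their signal would follow cell outlines or form patches within cells. It would not form branching threads that run between cells and lengthen at their tips. Streaks beneath moving scatterers lie along the beam, and they would not build such a network through stacked sections either. Bremia hyphae, in contrast, grow in just this way, and at roughly 10 μm across they are wide enough to resolve. Because we return to marked fields, the advancing tips also show that individual filaments have extended.

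We may conclude that the filaments are living, growing Bremia hyphae, and that dynamic optical coherence tomography can follow their spread in the leaf without a label. In the fields imaged, the length of detectable active hyphae doubled in about a day.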